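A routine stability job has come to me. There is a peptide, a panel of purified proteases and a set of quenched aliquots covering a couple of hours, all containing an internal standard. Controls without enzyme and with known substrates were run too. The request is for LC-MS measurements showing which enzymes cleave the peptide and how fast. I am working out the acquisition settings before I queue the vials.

What should count as surviving? Any chain that is still full length should, including one that has picked up oxygen. With an oxidizable residue, especially methionine, such chains might make up almost half the sample by the end. Watching only the original mass would have me blame a protease for all of that.

The enzyme-free control is a tempting shortcut, but oxidation may vary with the enzyme stock. Support for that is slight, so I'll look for myself in each reaction.

I need opening and closing full scans first. If oxidation is negligible, the parent will do. Otherwise I'll monitor each form at the parent m/z plus 15.999n/z, for n oxygens and charge z, keeping charge states fixed and integrating every peak at its own retention time.

Then I'll add parent and oxidized areas, divide by the internal standard, and normalize to time zero. Only a declining total earns a half-life, and I want fragments to back it up. A steady total means little unless the known substrate was digested. Oxidation gets its own line in my report, since an uncut peptide is not necessarily an active one.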